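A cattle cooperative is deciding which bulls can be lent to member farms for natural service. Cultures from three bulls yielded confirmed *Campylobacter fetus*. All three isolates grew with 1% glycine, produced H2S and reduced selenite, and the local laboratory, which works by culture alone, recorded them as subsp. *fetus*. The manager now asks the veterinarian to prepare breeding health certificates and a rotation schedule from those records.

The schedule depends on the certificates, and the certificates depend on excluding venereally transmitted subsp. *venerealis*.

Work out what a bull carrying its biovar intermedius would yield. The organism makes H2S, reduces selenite and can grow in glycine up to 1.1%. It could therefore generate exactly these records, and lending that bull could spread notifiable disease. A discriminating observation must come from concentrations above 1.1%.

Hold the bulls back and retest on agar containing 0, 10, 11, 12, 13 and 15 g of glycine per final liter, blood included. Use duplicate plates, McFarland 1 suspensions and approximately 72 hours of microaerobic incubation at 36–37°C.

Given their other reactions, isolates growing clearly at 12 g/L (1.2%) or higher are presumptively *fetus*. Those stopping at 11 g/L or lower are presumptively intermedius.

This scheme is not well validated. Run genotyped *fetus*, intermedius and classical *venerealis* alongside, checking that all grow at zero and only *fetus* exceeds 11 g/L. Because errors remain possible either way, obtain outside genetic confirmation for all three isolates before certifying or scheduling these bulls.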